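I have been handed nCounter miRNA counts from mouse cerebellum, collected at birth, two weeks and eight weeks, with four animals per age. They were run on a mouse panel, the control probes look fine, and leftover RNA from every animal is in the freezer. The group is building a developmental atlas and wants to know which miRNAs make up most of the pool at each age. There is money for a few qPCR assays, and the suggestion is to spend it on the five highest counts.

Testing the top five would only check what the panel already sees. My larger risk is something abundant that it cannot see. A missing share f inflates every other share by 1/(1 − f), so losing half the pool doubles the rest, and renormalizing won't repair that.

The human v1 kit can miss miR-124 even when qPCR indicates that it dominates induced neurons. That evidence is thin and the cause is unknown, so I need to test this mouse panel before assuming the same gap.

1. Before sorting the table, I'll write down what cerebellum should contain, including miR-124, miR-9 and let-7 members.

2. I'll look for each in the probe list and unfiltered counts. Any that are absent or near background get first claim on the qPCR budget.

3. I'll add at least two anchors, meaning miRNAs well above background on both platforms, plus a couple of others for checking agreement. Anchors may change with age.

4. I'll normalize counts to the positive controls, run qPCR on the same RNA, and confirm that fold changes of detected miRNAs agree, using ΔΔCq against 5S rRNA.

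5. If a missed target proves abundant, I'll calculate for every animal and each anchor: estimated target counts = anchor counts × 2^(anchor Cq − target Cq).

6. I'll average the anchors' estimates, replace the failed reading, and recompute all totals, shares and ranks. Every figure will mark that value as qPCR-derived.

This assumes similar reverse-transcription efficiencies, near-doubling per cycle and representative anchor probes, which matching fold changes cannot fully establish. I'll therefore report the spread between anchors and see whether the ranking holds with each alone. Exact percentages would require synthetic standards for target and anchors. To test a suspect probe directly, I can run synthetic target on the panel.

If the panel tracks my expected miRNAs, or qPCR confirms that the low ones are scarce, I'll keep the original counts.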